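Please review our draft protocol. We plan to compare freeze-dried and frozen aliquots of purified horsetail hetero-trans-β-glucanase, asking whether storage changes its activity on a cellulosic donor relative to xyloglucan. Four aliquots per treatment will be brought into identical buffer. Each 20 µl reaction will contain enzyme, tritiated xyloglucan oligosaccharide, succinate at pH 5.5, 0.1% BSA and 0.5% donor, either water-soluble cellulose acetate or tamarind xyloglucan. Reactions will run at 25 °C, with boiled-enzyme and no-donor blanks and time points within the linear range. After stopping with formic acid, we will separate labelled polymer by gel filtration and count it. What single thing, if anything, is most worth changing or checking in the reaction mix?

The quantity of interest is the ratio of activity on cellulose acetate to activity on xyloglucan. Reading a change in that ratio as a storage effect assumes that both treatments enter the same chemical environment, that both assays respond proportionally to active enzyme, and that the counts represent transglycosylation.

Proportionality is the most vulnerable step. A dilute purified enzyme can adsorb to tube walls, and xyloglucan may keep it in solution better than a cellulosic donor does. If freeze-drying reduced the amount of soluble protein, a larger fraction of the remainder could be lost in the cellulose reactions, mimicking a change in specificity. However, 0.1% BSA supplies 20 µg of carrier per reaction, ample to block such surfaces, and the soluble donor presents no cellulose fibres to trap the enzyme. The mix already guards against this mechanism.

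BSA could itself be suspected of deacetylating the donor, since albumin has weak esterase-like activity. That activity is mainly seen with activated esters, however, and unactivated sugar acetates should be stable at pH 5.5 and 25 °C over an ordinary assay. Succinate at this pH buffers well and suits the enzyme. Salts or additives carried over from storage are dealt with by bringing all aliquots into identical buffer.

The two donors differ in chain length, viscosity and probably degree of enzyme saturation at 0.5%, so the ratio is specific to these conditions. Those differences apply equally to both storage treatments and do not undermine the comparison. The boiled-enzyme blanks cover noncovalent carriage of label with polymer, the no-donor blanks cover donor contamination of the enzyme, and sampling within the linear range guards against substrate depletion or progressive inactivation.

Nothing in the reaction mix poses an appreciable risk of creating a false storage effect, so the assay should go ahead as written.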